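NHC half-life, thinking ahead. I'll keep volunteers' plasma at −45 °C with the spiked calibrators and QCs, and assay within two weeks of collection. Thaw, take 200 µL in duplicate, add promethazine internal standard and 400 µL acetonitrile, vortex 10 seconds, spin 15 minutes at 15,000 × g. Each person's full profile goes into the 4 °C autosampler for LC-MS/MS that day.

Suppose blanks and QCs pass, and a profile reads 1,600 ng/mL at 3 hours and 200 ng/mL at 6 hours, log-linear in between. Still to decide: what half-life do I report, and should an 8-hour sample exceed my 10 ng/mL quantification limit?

Going from 1,600 to 200 ng/mL is three halvings in three hours, so handling would have to affect the samples unequally to change the slope.

NHC can degrade in plasma, and thawing briefly lets enzymes work again. However, two weeks at −45 °C should cost little, acetonitrile removes most enzyme activity before the spin can warm anything, and the extracts wait cold for less than a day. Your calibrators share the storage, and a common fractional loss leaves the slope unchanged. Even an extra 15% loss in the six-hour sample alone would shift the half-life by only about 7%.

The tubes and protein pellet could also retain analyte, but NHC is polar and barely protein-bound, so losses should be small and matched by the calibrators. Neither promethazine nor the brief vortex should alter it chemically.

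Report an apparent half-life of 1.0 hour over 3–6 hours for this profile. Two more halvings predict about 50 ng/mL at eight hours, five times your limit, so that sample should be quantifiable. It would take an additional 80% loss to reach the limit, and any slower terminal phase would put the value higher.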